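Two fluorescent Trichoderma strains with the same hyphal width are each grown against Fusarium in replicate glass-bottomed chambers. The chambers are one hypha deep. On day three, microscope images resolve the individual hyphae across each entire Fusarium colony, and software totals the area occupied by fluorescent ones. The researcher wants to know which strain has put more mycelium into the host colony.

Dismissing these areas as mere coverage would throw away a valid answer. The reason follows from how growth becomes an image.

Let A be the area scored as Trichoderma, t its mean thickness, and f the fraction of that space filled by its hyphae. Mycelial volume is then V = A × t × f.

On an ordinary plate, t and f can differ between strains, and growth along the agar beneath the host can be left out of A altogether. Equal coverage can then conceal unequal colonization, which calls for harvesting whole colonies and counting Trichoderma DNA by absolute qPCR.

These chambers, however, are one hypha deep, so nothing can pile up or pass underneath. Equal hyphal width makes t the same for both strains. Because individual hyphae are resolved, gaps are excluded, f is effectively constant, and tighter packing appears as additional area. Both factors cancel, leaving V₁/V₂ ≈ A₁/A₂.

The researcher should therefore use the images. She can total the fluorescent area inside each host outline and compare strain means with a confidence interval, using chambers as replicates.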